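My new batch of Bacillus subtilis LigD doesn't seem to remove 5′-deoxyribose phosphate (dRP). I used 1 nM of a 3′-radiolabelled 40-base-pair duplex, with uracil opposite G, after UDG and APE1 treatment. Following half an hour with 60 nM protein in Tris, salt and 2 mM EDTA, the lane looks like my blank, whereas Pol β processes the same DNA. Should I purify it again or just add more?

Keep the batch, because healthy LigD would look like this too. Your substrate lacks one nucleotide next to the dRP, and LigD needs that position occupied before release becomes visible. Pol β does not. Your mixture permits lyase chemistry but prevents the necessary insertion.

Repeat at 30°C for 30 minutes, swapping the EDTA for 0.6 mM MnCl₂. Give one tube 10 µM dCTP, another 10 µM CTP and a third no nucleotide, each with its own blank. Expect roughly half or more of the dRP to go when filling is possible, with CTP favouring sealing. Support for this comes only from endpoint gels, so the third tube is your check.

Stop on ice with 100 mM fresh NaBH₄ and separate by 20% urea-PAGE. Score 5′-phosphate, adenylated and ligated DNA over those bands plus residual dRP, correcting for background loss and uncut duplex. Verify that the sealed strand is alkali-resistant.

For a metal-free test, use a gapless nick whose downstream strand has an overhanging 5′-phosphorylated deoxyuridine, and convert that to dRP with UDG alone.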